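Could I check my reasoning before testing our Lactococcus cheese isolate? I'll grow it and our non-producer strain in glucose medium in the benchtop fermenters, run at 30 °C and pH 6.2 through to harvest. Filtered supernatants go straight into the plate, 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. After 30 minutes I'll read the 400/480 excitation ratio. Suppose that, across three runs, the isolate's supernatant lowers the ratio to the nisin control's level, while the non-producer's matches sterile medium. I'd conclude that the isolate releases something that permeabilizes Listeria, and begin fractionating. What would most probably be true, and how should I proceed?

The ratio reports cytoplasmic pH, so my first concern is whether lactic acid could lower it without any permeabilizer. An uncontrolled Lactococcus culture would finish near pH 4.5, but these are held at 6.2 until harvest and then mixed into a final 100 mM MES at the same pH. The external pH should hardly move.

Lactate itself remains. Fermenting 0.5 to 2% glucose gives roughly 55 to 220 mM, halved in the well. With a pKa near 3.9, only about half a percent is undissociated, or around 0.1 to 0.5 mM. That could impose some acid load, but the non-producer should carry a similar amount, and its supernatant matches sterile medium. A modest difference in yield is unlikely to turn no response into a complete nisin-like collapse.

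Could the Listeria simply run short of energy in spent medium? The non-producer's medium is spent too, so that fits poorly. The same comparison makes added salt from the titrant and medium fluorescence at 400 nm unlikely explanations. Filtration removes cells that might keep acidifying during the 30 minutes. Some bacteriocin may stick to producer cells near pH 6, but that would reduce the signal, and here there is plenty.

None of these alternatives explains a full, isolate-specific drop in three runs. I'm fairly confident that the isolate releases something that permeabilizes the Listeria membrane, at least enough to collapse its pH gradient, most plausibly a bacteriocin and possibly nisin itself. I'd go ahead and fractionate as planned, following the activity with the same assay.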